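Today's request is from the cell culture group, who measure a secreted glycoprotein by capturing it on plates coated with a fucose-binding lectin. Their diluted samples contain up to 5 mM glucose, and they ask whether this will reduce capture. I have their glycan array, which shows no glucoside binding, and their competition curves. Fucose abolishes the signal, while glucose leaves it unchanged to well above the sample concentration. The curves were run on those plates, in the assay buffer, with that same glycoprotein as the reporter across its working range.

The detail that matters is that the reporter is the very glycoprotein they want to capture. Their question is whether glucose interferes at the sites holding it, and the competition curves measure precisely that.

I would hesitate if they wanted to call glucose a non-binder, or use it as an inert reference in a melting experiment. Arrays tether sugars through the anomeric carbon, and competition sees only the reporter's sites, so both overlook a separate pocket that buries the anomeric hydroxyl. Those purposes would call for calorimetry with the free sugar.

Here such a pocket cannot mislead me. If glucose bound elsewhere without affecting capture, it would be irrelevant to their assay. If it bound elsewhere and did reduce capture, the curves would have dropped. I can read the data in the usual way, with no further binding experiments.

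1. I will subtract the blank wells from all readings and check that the signals lie within the plate reader's useful range.
2. For each glycoprotein level, I will calculate the percentage of signal retained as 100 times the signal with sugar divided by the signal without it.
3. I will use the fucose curve as the positive control, since it shows that these plates reveal competition when it occurs.
4. I will compare the glucose wells at and above 5 mM with the sugar-free wells, and record the difference alongside the replicate scatter and the group's normal acceptance limits.
5. I will note the highest glucose concentration tested, so that they know the range covered if they change medium or dilution.

Since the glucose curves are flat well beyond their sample levels, they can carry on without removing it. My reply will say that glucose at up to 5 mM does not measurably reduce capture of this glycoprotein under their assay conditions.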